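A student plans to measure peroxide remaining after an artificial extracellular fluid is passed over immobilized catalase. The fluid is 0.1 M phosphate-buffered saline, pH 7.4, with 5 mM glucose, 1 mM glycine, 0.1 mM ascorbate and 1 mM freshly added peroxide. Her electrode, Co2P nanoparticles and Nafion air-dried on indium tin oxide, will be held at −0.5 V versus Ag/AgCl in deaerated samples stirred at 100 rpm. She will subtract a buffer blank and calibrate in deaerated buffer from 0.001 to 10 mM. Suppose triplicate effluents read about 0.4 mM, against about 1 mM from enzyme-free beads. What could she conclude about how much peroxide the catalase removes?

The electrode reports peroxide through its reduction current, and both readings lie well inside the calibrated range. The enzyme-free beads provide the right comparison, since that fluid has undergone the same handling and contact with the support. Its reading of about 1 mM matches what was added, so little peroxide is lost without catalase, and the calibration in plain buffer carries over well to this fluid.

The added ingredients give little reason to doubt that. Glucose and glycine are not appreciably reduced at −0.5 V, and ascorbate mainly interferes at positive potentials, where it is oxidized. Ascorbate can react slowly with peroxide, but 0.1 mM could consume only about 0.1 mM, and it is present in both streams.

The one difference that deserves thought is oxygen, because catalase makes it and the control beads do not. Decomposing 0.6 mM peroxide yields 0.3 mM oxygen, which could be reduced at this potential, making the remaining peroxide look higher and the enzyme less effective. For that to matter, the oxygen would have to remain in the effluent during measurement. Here the samples are deaerated for measurement, which strips out the oxygen made by the enzyme along with that from air, while leaving the far less volatile peroxide in solution. The catalase is immobilized and stays behind on the beads, so oxygen production does not continue in the cell.

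The difference can therefore be taken at face value. It is 1.0 − 0.4 = 0.6 mM, with a precision given by the spread of the triplicates. She can conclude that, at this flow rate and enzyme loading, the catalase removes about 60% of the incoming peroxide, or roughly 0.6 µmol per millilitre of fluid passed.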